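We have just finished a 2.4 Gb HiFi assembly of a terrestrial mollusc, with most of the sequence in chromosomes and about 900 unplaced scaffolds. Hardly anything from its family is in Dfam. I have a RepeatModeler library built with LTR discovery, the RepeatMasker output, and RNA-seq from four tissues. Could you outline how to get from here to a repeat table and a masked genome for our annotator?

Your biggest remaining job is a separate tandem search. RepeatModeler targets interspersed elements, and RepeatMasker's built-in tandem search targets short units. Long satellite arrays can escape both, leaving anything from very little to a quarter or so of an assembly uncounted.

1. Hardmask the interspersed hits in a working copy.
2. Run standalone Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Try a maximum period of 2000 instead of 500 on one chromosome, and adopt it if coverage grows appreciably.
3. Convert the hits to zero-based BED and merge them with all RepeatMasker intervals.
4. Divide that union's length by assembly length for your total. Give the added tandem bases their own row, and summarize unplaced scaffolds separately.
5. Apply the union to the original assembly with `bedtools maskfasta -soft`. Before handing it over, confirm that the added mask largely spares coding exons supported by your RNA-seq.

Also run an independent pipeline such as HiTE and report class percentages as ranges, since they can differ even when interspersed totals agree.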